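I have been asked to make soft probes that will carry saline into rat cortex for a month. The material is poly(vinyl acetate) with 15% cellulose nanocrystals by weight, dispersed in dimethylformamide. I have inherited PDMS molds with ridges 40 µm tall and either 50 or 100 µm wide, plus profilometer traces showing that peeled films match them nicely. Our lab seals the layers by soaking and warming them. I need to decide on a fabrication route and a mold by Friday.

The natural first move is to cast, dry and peel, using the wide mold for easier flow. But those traces describe open, dry grooves. After soaking and bonding I should expect only 10–20 µm of my 40 µm to remain, and swelling will not make up for it. Embossing a flat film would barely mark it. What I need is to press the cast film while the ridges are still inside it.

1. I will cast on the mold and dry under vacuum at 60 °C for a week.
2. Without peeling, I will heat-press film and mold between PTFE sheets at 90 °C for an hour. This is the step that preserves the shape, possibly by densifying the film. There is no established pressure, so I will find the lowest at which test pieces survive bonding. Somewhat shallower grooves are acceptable.
3. I will cool and demold. If the film is brittle, I will soften it with water droplets and then redry it under vacuum at 60 °C for 30 minutes.
4. I will press the cover on its flat casting slab too.
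5. I will soak both layers overnight in deionized water at 20 °C, align them, and bond at 50 °C for 15 minutes.

I am choosing the 50 µm mold. Wet, this composite has a modulus of only about 5 MPa, and even a pressed 100 µm channel can collapse once implanted, with its roof stuck to its floor. Long-term evidence is thin, and the safe width depends on depth, cover thickness and wet stiffness, so I will monitor flow throughout the month.

I will section bonded spares and use their height h in ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where μ is viscosity, L length, Q flow and w width, treating the result as rough. Finally, I will push air through every submerged probe and keep only those that bubble solely at the outlets.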